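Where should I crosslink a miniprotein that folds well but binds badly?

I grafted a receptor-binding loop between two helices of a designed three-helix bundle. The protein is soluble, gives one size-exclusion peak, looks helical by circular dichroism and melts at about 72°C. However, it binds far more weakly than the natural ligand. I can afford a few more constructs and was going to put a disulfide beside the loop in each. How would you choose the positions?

Best answer: Spend one of those constructs on a disulfide joining the far ends of the two helices that carry the loop. A bond there, entirely within the scaffold, can improve affinity more than tenfold and beat bonds beside the motif.

Your measurements show that the protein is folded. Binding depends on the fraction, f, that has the right shape, and in a simple model apparent KD = intrinsic KD / f. Neither circular dichroism nor size exclusion measures f. Helices can be shifted or splayed in a bundle that melts at 72°C, and because they are stiff, tying their far ends could reposition the loop.

I would proceed as follows.

1. Take the natural ligand, mutate any receptor contacts that your graft lacks, and measure its KD. This is your realistic target. If your parent is already near it, expect less gain.
2. Search the entire model for interhelical pairs with Cβ atoms about 3.5–4.5 Å apart that allow χ3 near ±90°. Leave receptor contacts and loop-shaping residues alone.
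3. Order three single-disulfide variants: the far-end pair, a pair near the graft junctions, and a pair tying the motif to the third helix.
4. Measure all three alongside the parent. Scout from about 5 nM to 50 µM, then run a twofold series centered on each protein's own estimated KD. Leave extra dissociation time for tighter binders.
5. Choose by KD and off-rate, since melting temperature does not establish correct geometry. Rule out disulfide-linked dimers on a nonreducing gel, but do not reject a gain just because it is large. Compare the winner with your target, and solve the complex structure if you can.

The evidence for distant sites is thin and the mechanism is inferred, so I cannot say which position will win. Measuring them side by side will settle it for your protein.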